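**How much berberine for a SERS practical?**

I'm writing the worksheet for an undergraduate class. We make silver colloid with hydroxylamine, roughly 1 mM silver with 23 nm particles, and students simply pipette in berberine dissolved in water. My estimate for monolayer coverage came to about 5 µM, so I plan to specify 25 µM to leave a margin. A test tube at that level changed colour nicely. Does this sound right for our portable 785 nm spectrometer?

**Best answer**

Specify 1 µM instead. Have students add 100 µL of 20 µM berberine to 1.9 mL of colloid and measure straight away.

Without salt, the berberine cation does the aggregating, and the aggregates it makes matter more than how many molecules you supply. Your margin lands on a weak plateau covering 10-100 µM, several times below the sharp maximum near 1 µM. Don't go far lower either, as the signal is gone at 0.1 µM.

Your monolayer figure can't locate that maximum. Depending on the particle concentration you assume, the same calculation gives about 0.2 to 5 µM. The colour change can't either, because too much berberine still produces aggregates.

The optimum is only roughly established, so rehearse with your own colloid. Try 0.1, 0.5, 1, 5 and 10 µM in fresh portions, all measured at the same age. Compare the area from 1242 to 1308 cm⁻¹, allowing 5-10% scatter, and see which tube has the strongest extinction near 700 nm. Recheck if you ever add salt, which may move or remove the peak.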